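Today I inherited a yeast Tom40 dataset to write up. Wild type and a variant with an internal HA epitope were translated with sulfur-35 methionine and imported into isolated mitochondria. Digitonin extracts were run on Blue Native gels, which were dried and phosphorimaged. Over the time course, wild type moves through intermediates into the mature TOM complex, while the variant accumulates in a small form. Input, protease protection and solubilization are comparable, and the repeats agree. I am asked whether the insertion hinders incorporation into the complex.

Could the mature complex contain the variant without my seeing it? That is a real worry when a native gel is read with antibodies. An insertion can spoil some epitopes and partner subunits can cover others, so a small species shows up while the large one stays blank.

These images, though, come from radioactive methionine in the protein itself. A labeled molecule gives the same signal whether it is alone or surrounded by partners. There is no antibody binding step to fail, and comparing an antiserum with anti-HA would address a problem these data do not have.

I'll therefore do the standard analysis. I will subtract background, quantify the mature band at each time point, correct for input and express the values relative to wild type at the final time. I'll plot the small form alongside and show the spread between repeats. Since delivery and extraction are comparable, I will report that the insertion reduces stable incorporation into the TOM complex under these conditions, without claiming that the site is itself a subunit contact.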